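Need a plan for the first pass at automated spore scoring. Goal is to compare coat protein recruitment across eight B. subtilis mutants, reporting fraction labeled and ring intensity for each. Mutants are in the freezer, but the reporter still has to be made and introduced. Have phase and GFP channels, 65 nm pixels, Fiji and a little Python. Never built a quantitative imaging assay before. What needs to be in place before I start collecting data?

Start with a validated reporter, since everything depends on it.

1. Build a single-copy, native-promoter GFP fusion, for example at amyE. A replicating plasmid may leave spores dark even when they keep the marker, which could pass for a recruitment defect. Confirm normal rings, a high labeled fraction and lysozyme resistance in wild type before transforming the mutants, checking marker compatibility first.
2. Include untagged controls, ideally for each mutant, because spores autofluoresce.
3. Standardize sporulation and harvest time, with three independent cultures per strain.
4. Pilot on agarose pads. Your 65 nm pixels are fine. Fix exposure below saturation on the brightest strain, and collect dark and flat-field images.
5. Segment on phase in Fiji so dark spores count, then measure background-subtracted GFP in a roughly five-pixel band spanning the edge.
6. Call spores labeled above the untagged 99th percentile, and check 100 by eye.

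Then score about 300 spores per culture, treating cultures as your replicates.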